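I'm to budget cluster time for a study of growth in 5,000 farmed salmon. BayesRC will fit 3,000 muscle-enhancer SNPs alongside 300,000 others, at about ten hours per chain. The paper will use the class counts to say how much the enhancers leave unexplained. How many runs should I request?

The runs must support a claim about which of two lopsided, correlated sets owns many weak signals. Such signals can drift toward the set with more stand-ins, and repeating the fit repeats the drift. If SNPs linked to the enhancers pick up their effects, extra chains will only make me more confident of an undervalued annotation.

With simulated cattle traits, even a complete annotation can lose hundreds or thousands of small effects to the remainder. I don't know the amount for salmon, so telling leakage from missed signal needs its own budget. I'll simulate on our genotypes, matching heritability, sample size and classes, with 0%, 25%, 50% and 75% of causal variants outside the enhancers. Five replicates of each, at three chains apiece, make 60 runs. With five real-data chains, I'll request 65 runs, or 650 hours, and we'll report every scenario that reproduces our counts.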